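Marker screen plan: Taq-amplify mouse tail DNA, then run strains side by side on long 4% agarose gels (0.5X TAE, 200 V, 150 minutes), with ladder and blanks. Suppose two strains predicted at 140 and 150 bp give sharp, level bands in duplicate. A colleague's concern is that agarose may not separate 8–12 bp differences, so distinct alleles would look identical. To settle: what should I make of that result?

Band position mainly reports fragment length, and 140 versus 150 bp is a difference of about 7%. Your colleague's concern would be fair on a short 2% gel, but a long 4% gel should separate these by roughly 2–4 mm after ten or more centimetres of migration. Heating or diffusion would have to broaden or distort the bands by about that much to hide the shift, and sharp, level bands in adjacent duplicate lanes argue against that.

Matching bands could also arise if both lanes contained something other than the strains' own alleles. Primer dimers would normally run well below 140 bp against your ladder, and reagent contamination should appear in the blanks. With clean blanks and bands in the expected size range, neither is likely.

I would take the result at face value: your two strains give products of the same or nearly the same length, and the predicted 10 bp difference is not present in these samples. The listed sizes may be wrong or apply to different substrains. A difference of a few bases remains possible, but the marker is uninformative for this pair on your gels, so choose another nearby.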